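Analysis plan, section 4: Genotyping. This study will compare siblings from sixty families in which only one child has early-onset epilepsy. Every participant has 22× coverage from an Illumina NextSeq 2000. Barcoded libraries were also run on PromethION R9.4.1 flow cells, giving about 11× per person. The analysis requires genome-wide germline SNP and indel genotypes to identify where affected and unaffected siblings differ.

Genotypes will come from the NextSeq reads only. At these depths, adding noisy long reads can roughly double the error, especially harming indels, and training on matching coverage does not prevent this. Joint calling will be considered for participants below about 15× Illumina, or for SNPs and duplicated regions if Nanopore is topped up to 20–30×.

Because findings are inconsistent across laboratories, we will downsample a held-out truth genome to our coverage and call each platform separately and together. Adoption will require a lower 1 − F1 than the better single platform for the relevant variant class.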